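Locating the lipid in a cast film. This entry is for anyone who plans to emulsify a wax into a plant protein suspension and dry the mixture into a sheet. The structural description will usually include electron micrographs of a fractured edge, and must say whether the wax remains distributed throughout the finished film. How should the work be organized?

1. Plan beyond fracture SEM. It misses layers seen optically in pea protein films with candelilla wax, so check other formulations too.
2. Dye the wax with Sudan Red III before emulsifying, to trace it. Cast a lipid-free control for comparison.
3. Mark the air sides, section evenly, and look for bands by differential interference contrast at 200×.
4. Check in bright field, since edges redder than the core indicate probable enrichment.
5. Look for coatings by SEM (air side 1000×, underside 2500×).
6. Record dispersion when color is uniform and both faces look uncoated against the control.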